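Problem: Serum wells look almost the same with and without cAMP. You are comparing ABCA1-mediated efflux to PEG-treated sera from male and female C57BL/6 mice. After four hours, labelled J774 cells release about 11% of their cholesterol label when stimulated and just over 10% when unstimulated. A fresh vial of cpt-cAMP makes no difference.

The usual response is to declare induction a failure and repeat the plate, but that assumes mouse serum behaves like human serum. A working assay may well give a gap of only 0-2 percentage points, typically about one. Expecting a third or more of the total sets the bar severalfold too high.

1. Test lipid-free apoA-I on both sets of cells. If cAMP raises its efflux severalfold, accept the induction. Otherwise, investigate the cells and treatment.
2. Correct each condition with its own serum-free blank, then subtract unstimulated from stimulated efflux for every mouse.
3. Report that gap as the ABCA1 proxy beside both totals. Substituting the stimulated total could inflate it roughly tenfold.
4. Leave negative gaps in the average, because dropping them biases it upward.
5. Use at least triplicate wells, choose animal numbers from the observed scatter, and compare the sexes using one value per mouse.

This range has not been widely confirmed. Once the apoA-I control passes, trust your own paired measurements over it.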